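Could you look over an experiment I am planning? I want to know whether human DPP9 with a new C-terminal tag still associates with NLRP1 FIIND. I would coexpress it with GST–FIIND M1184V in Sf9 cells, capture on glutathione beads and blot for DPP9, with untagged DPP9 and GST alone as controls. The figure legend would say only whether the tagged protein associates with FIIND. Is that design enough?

Yes, it is. Run the pull-down as follows.

1. Infect the test and control cultures in parallel, and save some of each cleared lysate as the input.
2. Use equal amounts of beads, and keep the washes brief and identical, since FIIND on its own binds DPP9 weakly.
3. Blot inputs and eluates for DPP9 and GST. Recovery of tagged DPP9 with GST–FIIND, clearly above GST alone, shows association.

A pull-down misleads when it is taken as proof of the ternary complex, which contains an additional free UPA. In this Sf9 coexpression DPP9 comes down with FIIND even though SEC–MALS shows essentially just DPP9 dimer. Someone who wanted that complex would coexpress SUMO–UPA and, as the outcome varies from lab to lab, check the mass of preparations made with and without it.

Your legend claims association and says nothing about stoichiometry or a third component. The beads answer exactly that question, so go ahead with the constructs and controls you have listed.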